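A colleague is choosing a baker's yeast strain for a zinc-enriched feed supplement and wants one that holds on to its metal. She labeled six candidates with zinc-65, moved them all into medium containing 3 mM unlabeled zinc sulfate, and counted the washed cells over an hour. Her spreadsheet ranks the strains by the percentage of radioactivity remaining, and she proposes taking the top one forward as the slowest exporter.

A quick ranking could reward the most overloaded yeast. In a sensitive strain, the chase may inhibit cells and dilute internal tracer, keeping label inside even while zinc export continues.

She should find each candidate's half-inhibitory zinc concentration and repeat with several chases, beginning near a tenth of that value while greatly exceeding the tracer. She also needs total cellular zinc by ICP-MS before and after. Doses at which retention rises and total zinc soars should be dropped before ranking. The evidence comes from zinc in one bacterial species, so this series must establish whether yeast behaves similarly.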